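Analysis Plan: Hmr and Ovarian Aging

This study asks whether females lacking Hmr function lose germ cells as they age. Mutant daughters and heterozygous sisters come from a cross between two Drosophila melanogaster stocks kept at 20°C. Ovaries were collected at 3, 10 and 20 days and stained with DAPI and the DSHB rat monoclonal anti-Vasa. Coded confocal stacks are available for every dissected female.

Marker suitability. This monoclonal can give falsely empty germaria in melanogaster–simulans hybrids, because it does not bind simulans Vasa, and melanogaster Vasa can remain undetectable through stage 3. Those animals require an antibody validated in both species. Both of our parental stocks are melanogaster, so either vasa allele encodes a protein the monoclonal recognizes. The Hmr mutation does not change that. We will score the existing images without restaining.

Scoring. An observer blind to genotype will examine each germarium through its full depth and call it occupied if it contains at least one cell with cytoplasmic Vasa. Torn or incompletely imaged germaria will be excluded and tallied. Provided that controls from the same batch stained normally, Vasa-negative germaria will be recorded as empty.

Comparison. Occupancy will be the number of occupied germaria divided by the number scored in each female. We will compare genotypes at each age, treating females as the independent replicates and including ovaries of every size. The report will name the antibody, and a steeper decline in mutants will be interpreted as greater germ cell loss with age.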